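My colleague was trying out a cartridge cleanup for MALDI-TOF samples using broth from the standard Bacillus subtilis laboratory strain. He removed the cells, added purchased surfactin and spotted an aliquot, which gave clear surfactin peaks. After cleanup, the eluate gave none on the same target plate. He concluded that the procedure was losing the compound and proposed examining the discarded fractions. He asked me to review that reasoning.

Spectra like these arise when a compound passes through a cartridge, washes off early or stays bound. Missing peaks need a different reading when the culture is supposed to supply the lipopeptide, because reference strains can carry its genes without making it. Here the surfactin came from a bottle and was visible before cleanup, so the strain's productivity is irrelevant. His troubleshooting is appropriate. He should spot the flow-through, the wash and a stronger organic elution beside the starting material, locate the surfactin and adjust the step responsible.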